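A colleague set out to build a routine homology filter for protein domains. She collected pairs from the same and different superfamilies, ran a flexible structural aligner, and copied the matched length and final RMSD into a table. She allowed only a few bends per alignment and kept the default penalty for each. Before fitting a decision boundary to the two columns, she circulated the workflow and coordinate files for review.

The residue matching can stay, but the RMSD column needs replacing. It was measured after each fragment had been positioned independently. That forgives distortion in relatives, but it also greatly improves the fit of unrelated domains, whose helices and strands often match piece by piece. Even a few penalized bends can conceal a different overall arrangement.

She should discard the fragment transformations and superpose all N matched Cα pairs from the untouched coordinates, using one least-squares rotation and translation. The replacement value is √(Σd²/N), where d is each pair's remaining distance. No pairs should be trimmed, since the badly fitting ones help expose decoys.

She can then tune m and an upper threshold for RMSD − mN to exclude the most training negatives at her required sensitivity. To learn how much this helps, she should compare true negative rates for the old and new columns on unseen superfamilies at equal sensitivity, reporting random pairs and difficult decoys separately. Hinged relatives may score poorly, and separation from unrelated domains sharing a fold remains unproven.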